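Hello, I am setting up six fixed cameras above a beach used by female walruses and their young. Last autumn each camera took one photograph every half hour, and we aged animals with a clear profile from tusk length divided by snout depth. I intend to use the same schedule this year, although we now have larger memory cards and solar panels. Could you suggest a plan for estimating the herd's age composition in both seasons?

Change the schedule so that every trigger records video or a burst, ideally lasting 80 seconds. An isolated photograph can look like a clean profile while the tusk leans toward the lens, making it measure short and the animal seem younger.

1. Cover the whole herd, including the waterline, where dependent young gather.

2. Select animals randomly from the middle frame.

3. Follow each through the sequence, even if the first view looks fine, and measure where the tusk is most nearly square to the line of sight. This step matters most.

4. Retain unmeasurable animals, placing them by eye in 0–2, 3–5 or 6+ years where possible.

5. Score a subsample on both the first acceptable frame and the best one. The size of the bias is poorly established, so report how often and how far your classes shift.

Last autumn's photographs are too far apart to provide neighboring views. Report them in the three broad groups, noting that some apparent 3–5-year-olds are probably adults. When comparing seasons, also score this year from single frames, or better viewing could masquerade as an aging herd.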